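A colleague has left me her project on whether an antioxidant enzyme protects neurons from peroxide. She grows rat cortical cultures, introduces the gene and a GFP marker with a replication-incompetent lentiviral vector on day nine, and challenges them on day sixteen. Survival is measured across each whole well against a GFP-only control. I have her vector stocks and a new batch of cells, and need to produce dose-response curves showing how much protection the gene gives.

Ordinarily I would just drop the vector into the medium, but that leaves some reachable neurons without the gene. They would die like controls and make real protection look weak. The likely obstacle is the hyaluronan that accumulates around maturing neurons, and Polybrene would only bring its own toxicity. My main change will be to give hyaluronidase at 30 U/mL alongside the vector for at least two days.

I need the bovine testicular enzyme, dissolved that morning in complete medium at 90 U/mL. Ten millilitres requires 900 units, so I divide 900 by the U/mg on the bottle to get milligrams. Each well will finish at 450 µL. With 10 µL of vector, that means keeping 290 µL of conditioned medium, adding 150 µL of warm enzyme and then the vector, and gently rocking the plate. I can skip preincubating and rinsing. Once 48 hours have passed, twice-weekly feeding restarts, with a third of the medium exchanged each time.

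Since survival is my endpoint, the dose matters. Between 10 and 30 U/mL I expect no measurable added death, whereas 100 U/mL can be harmful and 300 U/mL would destroy most of the culture. I'll set aside unchallenged wells at 0, 10 and 30 U/mL for propidium iodide and Hoechst staining three and seven days after transduction. At the later point I'll also determine what fraction of NeuN-positive cells are green, which keeps glia out of the denominator.

Both vectors get the same digestion. Hyaluronan contributes to neurite growth and synaptic behaviour, so I'll inspect morphology and run control peroxide curves with and without hyaluronidase, cutting back or abandoning it if they differ. These checks matter because the method has only modest support, with none for preserving fine structure. Older cultures may gain less and would need their own validation, and any follow-up relying on intact perineuronal nets would need another approach.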